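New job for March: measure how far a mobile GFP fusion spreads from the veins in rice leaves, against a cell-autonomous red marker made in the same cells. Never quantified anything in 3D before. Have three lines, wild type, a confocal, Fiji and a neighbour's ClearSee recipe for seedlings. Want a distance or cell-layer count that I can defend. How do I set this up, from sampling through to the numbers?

I would measure spread in transverse sections, using cell layers beyond the red domain as the main result and micrometres as support. Veins run lengthwise, so this makes it largely a 2D problem.

1. Pilot before March, since seedling timings will be too short for rice. Check that both fluorophores survive processing by comparing with fresh hand sections at matched settings. Underfixed green can fade in ClearSee while red survives, making spread look shorter. Find out your variant: in rice blades mClover3 needs scraping and three hours of fixation, mNeonGreen is best imaged live, and others need testing.
2. Grow about six to eight plants per line, plus wild type. Sample the same leaf, position, age and time of day. A red-only plant, if available, controls for bleed-through.
3. As a starting point, razor-scrape the wet adaxial surface two or three times, sparing the cells you will score. Cut 3 to 5 mm pieces into fresh 4% paraformaldehyde in PBS with 0.1% Silwet L-77. Fix for three hours at room temperature under vacuum, releasing and reapplying it five times initially, then every 15 minutes, and wash.
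4. Embed in 5% agarose and cut 80 to 100 µm vibratome sections, or use a razor. Clear in ClearSee for several days to a week, then stain walls with 0.1% Calcofluor White.
5. Collect sequential channels at 40x, with a 1 Airy unit pinhole and roughly 1 µm steps. Keep settings fixed, avoid saturation and skip the damaged surface. Image about five veins per plant, keeping large and small veins separate.
6. In Fiji, on coded files, outline the red domain and assign surrounding cells to layers using the walls. Measure mean green intensity per cell in single planes, as maximum projections can exaggerate spread.
7. Set the positive threshold beforehand, for example the wild-type mean plus three standard deviations for that cell type. Record the outermost positive layer, and get distances from a distance map of the red boundary.
8. Plot background-subtracted green by layer, normalised to green in the source cells, because brighter lines otherwise seem to spread further. Average veins within each plant, use plants as replicates and show each line separately.

Small veins lie only a few mesophyll cells apart, so stop at the midpoint and report signal reaching it as a minimum range. Whole cleared pieces are worth the extra weeks only if you also need lengthwise spread.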